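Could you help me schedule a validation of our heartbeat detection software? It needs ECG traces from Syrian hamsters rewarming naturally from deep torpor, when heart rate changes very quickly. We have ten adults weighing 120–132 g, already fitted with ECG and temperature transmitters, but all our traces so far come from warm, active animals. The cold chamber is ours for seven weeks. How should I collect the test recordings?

Most people would try cold, short days and unlimited food, but hibernation would then take about three months. Food shortage brings it forward. Get approval for restriction in the cold, since failed arousals can kill. Feed normally for three full weeks at 5 °C with eight hours of light, because shorter acclimation compromises cycling. With animals at 115–135 g, clear hoards and give 10 g, then 5 g, then 3 g daily, with water throughout. Expect torpor around day 31, check breathing daily, and record the arousals that follow.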